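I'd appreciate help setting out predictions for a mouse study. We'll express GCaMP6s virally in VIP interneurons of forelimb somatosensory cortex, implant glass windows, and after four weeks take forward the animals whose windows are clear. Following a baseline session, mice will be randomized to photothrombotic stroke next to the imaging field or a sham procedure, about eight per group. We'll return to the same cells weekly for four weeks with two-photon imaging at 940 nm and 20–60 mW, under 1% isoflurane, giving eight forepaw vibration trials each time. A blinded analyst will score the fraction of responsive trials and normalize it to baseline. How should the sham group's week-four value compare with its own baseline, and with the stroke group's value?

I start with what separates a sham mouse at week four from itself at baseline: an older window, longer GCaMP expression and several imaging sessions. Normalizing removes fixed differences between animals, but not drift. If the window clouds, small transients could fall below threshold and resemble lost responsiveness. To mimic a substantial deficit, though, clouding would have to hide perhaps a third or more of the responses. These windows have already healed for four weeks and been selected for clarity, and such windows usually remain usable for another month. GCaMP6s gives large signals, expression should be fairly well established, and brief weekly imaging at 20–60 mW is modest. I expect any drift to be small, and randomized shams will reveal it.

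Would that error really cancel between groups? It might not entirely, because only stroke brings oedema and inflammation beside the field. Those effects are strongest in the first days, however, and should have largely subsided by week four. If the same cells remain sharply identifiable with similar baseline noise, optics would be a poor explanation for a large deficit.

I also wonder about isoflurane, which dampens cortical responses. It is present at the same concentration in every session and both groups, and brief exposures a week apart should have little cumulative effect. It limits the conclusion to anaesthetized responses, but gives me no reason to expect a progressive sham decline.

I would therefore predict a sham week-four value near its own baseline, roughly 1 after normalization, with individual cells fluctuating because eight trials give coarse scores. The stroke group should fall below sham, most clearly in the first week or two, as damage disrupts the circuits driving these cells. At week four I expect it still to be lower, possibly with partial recovery, and I would read that gap as a real loss of sensory responsiveness.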